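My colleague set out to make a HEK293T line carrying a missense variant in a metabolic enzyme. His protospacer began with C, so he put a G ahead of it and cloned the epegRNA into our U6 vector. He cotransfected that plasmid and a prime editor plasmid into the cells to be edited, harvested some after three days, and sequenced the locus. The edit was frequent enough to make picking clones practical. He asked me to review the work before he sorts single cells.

Prepending G is the standard way to help U6 transcription, and its drawback is a 21-nucleotide spacer that can perform poorly when editor and guide arrive as a ribonucleoprotein in virus-like particles. That dose is small and soon gone, so weaker loading or slower nicking cannot be made up later. Some targets then edit only a third to a fifth as well. For particle work, I would ask for a 20-nucleotide spacer with its first base either retained or swapped for G.

Here, however, both plasmids went directly into the cells being edited. Those cells keep making guide and editor for days, and under sustained expression an added G is often tolerated. His own sequencing also shows that the construct does enough for his purpose. The design was reasonable, and rebuilding it would only delay the cell line.

He should report the pool's efficiency as usual, dividing reads with the correct edit and no indel by all aligned reads. He can then sort single cells, expand them and genotype the clones.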